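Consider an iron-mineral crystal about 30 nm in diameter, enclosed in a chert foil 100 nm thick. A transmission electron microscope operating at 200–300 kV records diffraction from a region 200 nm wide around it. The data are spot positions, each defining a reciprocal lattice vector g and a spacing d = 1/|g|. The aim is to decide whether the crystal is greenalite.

The usual approach minimizes dose and subtracts quartz reflections, but it wrongly assumes that the two crystals scatter independently. A spherical grain occupies (4π/3 × 15³)/(π × 100² × 100) of the sampled volume, which is under 1%. Strong quartz beams therefore dominate, and rescattering gives three sets of spots: g(quartz), g(mineral) and g(mineral) ± g(quartz).

Subtraction removes only the first set. However, both unwanted sets require a periodic quartz lattice. Since quartz amorphizes faster than greenalite, a suitable exposure leaves only g(mineral). That window has not been quantified, so verify it on an unimportant grain.

The procedure follows directly. Complete calibration, texture imaging and valence work, and take an initial pattern. Irradiate the whole region, without fully focusing, until quartz yields just a halo near 4 Å. True mineral spots should remain in place, while new ones suggest decomposition.

Now record several plates edge-on and index their spacings and angles. The 7.2 Å basal repeat appears at 1.39 nm⁻¹, but related silicates share it. Greenalite also requires the roughly 23 Å superlattice, so resolve spots 0.43 nm⁻¹ apart.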